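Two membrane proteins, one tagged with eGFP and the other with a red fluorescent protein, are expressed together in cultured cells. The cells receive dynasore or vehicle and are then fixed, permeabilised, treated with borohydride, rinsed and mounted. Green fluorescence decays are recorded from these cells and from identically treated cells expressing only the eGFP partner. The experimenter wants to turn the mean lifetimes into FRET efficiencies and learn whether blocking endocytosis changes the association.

Start with the photons. Dynasore emits green and red light, can survive all this processing, and spreads through mountant. If it supplies a fraction f of the photons, the intensity-weighted lifetime is

τobs ≈ (1 − f)τcell + fτdrug.

As f grows, eGFP's apparent lifetime can slide from about 2.0 to 0.7 ns. Against a clean reference, even non-interacting proteins give

Eapp = 1 − τobs/τcell = f(1 − τdrug/τcell).

Thus a 0.7 ns contaminant supplying 15% of photons mimics 10% FRET.

Dividing by a treated donor-only lifetime cannot reliably cancel this added term, and f itself changes with expression and donor quenching.

Therefore measure f first. Process cell-free wells, untransfected cells and donor-only cells with drug or vehicle, and inspect both raw channels. Divide drug-dependent counts in untransfected cells by total counts in expressing cells. Replace the drug unless the predicted bias is well below your expected effect. Evidence for dynasore's interference is limited, so your own blanks decide.

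Finally, energy transfer depolarises acceptor emission, whereas immobilised dye stays polarised. A shorter lifetime with higher acceptor anisotropy therefore indicates a probable artefact.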